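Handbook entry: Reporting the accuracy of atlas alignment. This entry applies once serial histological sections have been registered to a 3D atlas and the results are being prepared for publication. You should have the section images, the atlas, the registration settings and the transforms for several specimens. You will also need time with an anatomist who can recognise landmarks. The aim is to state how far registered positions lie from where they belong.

An expert's marks have errors of their own, sometimes several times those of the registration. Target registration error (TRE), the distance from a registered mark to its atlas landmark, may therefore mostly describe the expert. Marking twice cannot uncover consistent mistakes, so book annotation time for a stack with known transforms.

1. Ask the expert for about 20 atlas landmarks, spread widely so that no region dominates.
2. Reslice the atlas at a typical oblique angle and your section spacing, discarding partial end slices. This imitates your cutting.
3. Randomly rotate and shift each slice, starting with limits of 2.5° and 10 pixels and adjusting to your material. Add nonrigid warps from real registrations and alter the contrast. Save every transform, because these define the true mapping G.
4. Find each landmark a's true position s on the nearest section. Confirm that G(s) is within half the section spacing of a, to catch bookkeeping mistakes.
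5. Register the stack to obtain T. Keep all settings, including the angle and plane search, so that the whole pipeline is tested.
6. Collect her marks h on the unregistered simulation and several real specimens, blind to transforms and results. Let her choose sections, since that choice is part of her error.
7. Compute annotator error |G(h) − a|, algorithm error |T(s) − G(s)| and combined TRE |T(h) − a| in 3D, multiplying by voxel size.
8. Publish these three distributions beside each specimen's TRE. Label the latter as combined error so that nobody attributes it all to the software.
9. Compare real TRE with annotator error without subtracting, as the conditions differ. Similar values suggest you have reached her limit. Much larger TRE warrants inspecting overlays for misregistration or ambiguous anatomy.

Describe simulated algorithm error as optimistic, because the stack has the atlas's anatomy, no tears and representable warps. Evidence on the size of the gap is thin, so rely on your own measurement. Calibration matters less with independent fiducials or when misregistration far exceeds marking error.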